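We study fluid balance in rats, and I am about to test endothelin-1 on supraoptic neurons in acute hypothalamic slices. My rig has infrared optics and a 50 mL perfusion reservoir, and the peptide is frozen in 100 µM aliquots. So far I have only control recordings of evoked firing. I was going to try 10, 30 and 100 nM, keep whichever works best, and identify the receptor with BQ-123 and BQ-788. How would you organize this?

Blood vessels in an acute slice can still contract, and endothelin-1 is a powerful constrictor. From about 1 nM upward, recordings can become unstable and lose their spikes, probably because narrowing vessels move the tissue. Keeping the strongest of your three doses could simply select the worst artifact. Let the vessels decide the concentration.

1. Dilute your stock tenfold three times to reach 100 nM. Add 25, 50 or 100 µL of this to 50 mL of bath solution for 50, 100 or 200 pM.
2. Use a fresh slice for each dose, and image a large vessel near the pipette before and during perfusion. Any narrowing or tissue shift means you should go lower.
3. Keep the highest dose that leaves the vessel unchanged and series resistance within 15% of baseline for 30 minutes. This is the decision that matters most. Expect roughly 200 pM, and stay there even if the response is small.
4. Deliver 500 ms steps from 0 to 500 pA to measure firing frequency and threshold current. Run vehicle controls on the same schedule. Neurons should still fire when driven hard enough.
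5. Test your blockers against that same dose, and apply each alone too, since BQ-788 can raise firing by itself. Reasonable starting points are 2 nM BQ-788 for ETB and 1 nM BQ-123 for ETA.

Controls would not rescue the original plan. Vehicle does not constrict vessels, and the antagonists also block vascular receptors, so an artifact could pass both tests. Any silencing at nanomolar doses needs repeating at 200 pM or less before you interpret it.

The suggested ceiling comes from limited observations in mouse amygdala, and the interval between 200 pM and 1 nM is uncharacterized. Rely on your own vessel images, and do not assume that supraoptic neurons share the amygdala's receptor or its inhibitory response.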